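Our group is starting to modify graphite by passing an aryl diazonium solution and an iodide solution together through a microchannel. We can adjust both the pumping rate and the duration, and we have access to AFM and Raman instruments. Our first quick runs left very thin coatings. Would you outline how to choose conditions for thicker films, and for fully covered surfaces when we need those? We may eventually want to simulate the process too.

The natural move is to keep lowering the flow so that the reagents have longer to react, but that can take you straight back to a monolayer. Iodine forms along with the aryl radicals and appears to quench more of them the longer the liquid stays. Where this loss dominates, [radical] ≈ production rate/(k[I₂]), with k near 10¹⁰ M⁻¹ s⁻¹. Your main task is to find the middle flow that leaves the most radicals at the surface.

1. Work out residence time by dividing the channel's volume by the sum of both inlet flows. With reagents around 10 mM, begin near 0.2 seconds. Expect little beyond one layer from short runs at a few hundredths of a second or around a second.

2. Test faster and slower flows with duration fixed, until your best result has a thinner neighbor on each side. If that is impractical, retain the best flow you have actually measured.

3. Grow the film by prolonging the run at that flow, which leaves the steady solution composition unchanged. One layer takes under a minute, while roughly 3 nm may take a couple of hours.

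4. When unbroken coverage comes first, use about a second of residence for about an hour.

5. Judge thickness by AFM at a consistent position, resolving 1 nm steps. Scratch to the substrate if there are no holes. Raman D/G indicates attachment to graphite and cannot rank multilayers.

6. Survey the channel's length. Heights that climb and then drop warn against slowing further. Thinning toward the iodide stream is normal.

7. For simulation, include radical production, grafting, iodine formation and trapping, with no-slip walls. Use concentrations next to the graphite. Fit the grafting and iodine formation constants to your profiles, then predict a flow you withheld.

Support for this picture comes from one geometry and a fitted model, so rely on step 2 to locate your own optimum.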